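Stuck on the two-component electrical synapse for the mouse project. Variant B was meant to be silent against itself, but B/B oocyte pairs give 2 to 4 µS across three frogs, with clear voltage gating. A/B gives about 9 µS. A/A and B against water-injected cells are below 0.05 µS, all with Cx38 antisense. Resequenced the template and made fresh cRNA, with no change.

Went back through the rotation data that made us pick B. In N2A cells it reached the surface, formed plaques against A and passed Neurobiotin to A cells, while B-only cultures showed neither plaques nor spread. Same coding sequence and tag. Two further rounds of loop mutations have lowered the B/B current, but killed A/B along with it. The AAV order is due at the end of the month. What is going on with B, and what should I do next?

My best bet is that B really does dock with itself in oocytes, but may already be selective enough in mammalian cells. An engineered connexin can self-couple in oocytes without detectably doing so in mammalian cells, so for a mouse project, let mammalian recordings decide whether to redesign. The cause is uncertain, though host proteins, high expression or low temperature might rescue weak docking. The alternative is that B/B also couples in N2A, below what imaging and Neurobiotin detected. Your controls make Cx38 or a bad template unlikely.

Stop mutating and test the original B:

1. Dual patch N2A pairs grown at 37 °C, borrowing a rig if necessary. Compare B/B, A/B, A/A and marker only, aiming for 15 to 20 pairs each across three transfections.
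2. Include bright pairs and record fluorescence, to see whether B/B appears at high expression. Mix separately transfected, differently coloured populations to avoid sister cells with cytoplasmic bridges.
3. Set your cutoff beforehand, for example B/B indistinguishable from background and under 5% of A/B.

If B passes, order the AAV despite the oocyte result, and check B-only neurons for weak coupling in slices from a small pilot before committing the cohort. If only the brightest pairs couple, use a weaker promoter or lower dose. If B/B couples at ordinary levels, delay the B order and screen replacements in N2A, or put B in whichever population has little contact among its own cells.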